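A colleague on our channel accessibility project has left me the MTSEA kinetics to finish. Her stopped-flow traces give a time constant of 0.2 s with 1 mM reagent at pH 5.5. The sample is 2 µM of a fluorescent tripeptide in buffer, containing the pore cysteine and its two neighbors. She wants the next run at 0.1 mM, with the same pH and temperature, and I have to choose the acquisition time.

The natural first move is to scale the time constant inversely with concentration, which gives 2 s. Is there any reason to distrust that here?

In an intact channel, I would hesitate. Reagent can bind and then wait for the protein to expose a cysteine, putting a floor under τ, so that a tenfold dilution slows things much less than expected. But this sample is a dissolved tripeptide. It has no pore or folded structure to hide the thiol, so I can treat the reaction as bimolecular.

The apparent rate constant is k = 1/(τC) = 1/(0.2 s × 0.001 M), or 5,000 M⁻¹ s⁻¹. With pH unchanged, the thiolate fraction and the reagent's charged fraction stay the same. At 0.1 mM, MTSEA remains in fiftyfold excess, so I still expect a single exponential, with τ = 2 s.

Five time constants cover more than 99% of the reaction. I will make fresh reagent, record for 15 s to capture some plateau, and fit the trace as usual.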